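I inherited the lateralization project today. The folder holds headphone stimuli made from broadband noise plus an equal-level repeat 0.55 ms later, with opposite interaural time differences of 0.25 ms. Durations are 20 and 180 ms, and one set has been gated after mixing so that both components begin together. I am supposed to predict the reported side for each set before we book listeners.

My instinct is to pick the lag, since average phase is neutral and the lead-side ear has a hole at 625 Hz. But do other frequencies agree? With delay D and interaural difference T, I need 2|cos(πf(D+T))| for that ear and 2|cos(πf(D−T))| for the other. The advantage reverses near 1.7 kHz and keeps alternating, so I expect little pull from level. I would choose the lag if D equaled T, making the differences agree.

Does gating remove the lead's advantage? It shouldn't, because within-band envelopes keep rising and falling, and timing during rises tends to favor the lead. I'll predict the leading side throughout, with a larger overlap contribution at 180 ms.

To model that, I'll take Hilbert envelopes and phases from gammatone bands at 0.2–1.5 kHz. I'll standardize envelope slopes over the overlap, multiply the ears' weights 1/(1+exp(−z)), and build weighted histograms of interaural phase divided by 2πf across about 100 tokens.

The mechanism is unproven, so I'll also give listeners independent noises and subtract those responses to estimate the overlap's contribution.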